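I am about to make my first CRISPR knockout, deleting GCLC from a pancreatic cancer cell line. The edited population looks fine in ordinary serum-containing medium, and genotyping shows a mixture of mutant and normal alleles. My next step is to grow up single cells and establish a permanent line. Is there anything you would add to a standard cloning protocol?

Those normal alleles matter, because wild-type cells help sustain the knockouts. Alone, GCLC-null cells die predominantly through apoptosis, which ferroptosis protection will not prevent. Clone and keep them in fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol. Do not trust glutathione ethyl ester to restock them, or omit β-mercaptoethanol because four-day growth looks good, as you would get few if any colonies. Reports conflict, so test your line through 96 unsupplemented hours, expecting some rescue from 20 µM Q-VD-OPh and none from 10 µM vitamin E.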